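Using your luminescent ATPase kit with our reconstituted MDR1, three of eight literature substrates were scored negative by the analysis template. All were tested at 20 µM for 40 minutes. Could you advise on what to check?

The likeliest cause is the single test concentration. MDR1 stimulation is often bell-shaped, so 20 µM can be too low for one substrate and already inhibitory for another. Please retest the three at eight concentrations from about 0.05 to 150 µM, solubility permitting, with DMSO constant at 1% or less. Include vehicle, vanadate and 50 µM verapamil controls.

Some genuine substrates also barely stimulate the ATPase. Cyclosporin A, for example, often lowers activity. Before repeating, compare the raw readings with vehicle to see whether the template scored a small increase or a real decrease as negative.

Next, check the assay window. If verapamil barely separates from basal activity, weaker stimulators will be missed, and more protein or a longer incubation should help. If most of the ATP has been consumed, reduce these instead. A time course at 20, 40 and 60 minutes alongside ATP standards will distinguish the two.

Finally, test each compound with ATP and detection reagent but no MDR1. In an assay measuring remaining ATP, a compound that raises the signal can hide stimulation, so correct against these wells.

If the curves remain flat while verapamil works, test whether the compounds reduce verapamil-stimulated activity. That would support an interaction, although confirming transport requires a vesicle uptake or cell efflux assay.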